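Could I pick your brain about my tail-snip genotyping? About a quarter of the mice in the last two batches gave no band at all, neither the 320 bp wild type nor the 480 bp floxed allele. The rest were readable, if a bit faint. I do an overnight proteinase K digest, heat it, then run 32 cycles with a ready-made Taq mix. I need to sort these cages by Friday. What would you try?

I'd dilute the failed lysates 1:10 in water and rerun 1 µl in a 25 µl reaction for 35 cycles. Every mouse should give at least one band, and blanks alongside faint bands usually mean too much crude lysate is inhibiting the Taq.

Today, test four failures neat, at 1:10 and at 1:50, with a known heterozygote and a water control. The possibilities, likeliest first, are:

- The lysate is inhibitory, in which case dilution brings the bands back. Spin down debris and sample from the top. SDS and EDTA in the buffer are common culprits.
- Proteinase K is still active and digesting the Taq. Heat an aliquot at 95 °C for 10 minutes and include it in the test.
- The reagents have deteriorated, which is likely if previously good control DNA is also faint. Use fresh mix and primer dilutions.
- Digestion was poor, especially if the tails still look intact. Add fresh enzyme for a few hours at 55 °C, then heat again.

If that fails, precipitate the cleared lysate with isopropanol and wash with 70% ethanol. Alternatively, heat fresh ear punches in 75 µl of 25 mM NaOH with 0.2 mM EDTA at 95 °C for 30 to 60 minutes, then add 75 µl of 40 mM Tris-HCl, pH 5. That gives same-day results.

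Repeat any faint wild-type calls before sorting, because the longer floxed band tends to drop out first.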